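Why would a DNA-removal column leave DNA behind? In RNA preparations from sputum, tough bacteria probably survive a buffer intended for human cells, keeping their DNA out of the column's reach. Breaking them first with small ceramic beads lets the cleanup work.

Now consider dating gene activity in whole mouse embryos. Faint early RNA in the dense face can go undetected, possibly because probes enter poorly, even while the limbs stain. Frozen sections reveal it. In each case, success on an exposed target says little about a sheltered one.

**Exercise**

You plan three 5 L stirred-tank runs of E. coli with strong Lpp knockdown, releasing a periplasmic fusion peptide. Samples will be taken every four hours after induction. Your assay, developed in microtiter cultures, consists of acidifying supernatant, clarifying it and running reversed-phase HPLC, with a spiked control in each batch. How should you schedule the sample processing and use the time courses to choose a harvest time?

**Solution**

Before scheduling anything, ask whether the preparation exposes all the product. If it doesn't, the curve describes only the exposed fraction, however often you sample.

These cells shed outer membrane vesicles, which probably withhold peptide much as intact bacteria withhold DNA. The spike is like the stained limb, a positive from somewhere easier to reach. Your curves could be low and flat, and you could harvest at the wrong time.

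In strongly depleted tank cultures, acid treatment and HPLC can overlook nearly all the product despite working in plates. The remedy here uses detergent in place of beads or slicing. Reserve unfiltered, unacidified supernatant at every time point, including one before induction. Heat it in SDS sample buffer and run dilutions on Tricine gels with purified standards on each. Divide micrograms in the intact band by microliters of original supernatant loaded to obtain g/L. Choose the harvest from those curves, switching to HPLC only if early, middle and late samples agree within replicate error.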